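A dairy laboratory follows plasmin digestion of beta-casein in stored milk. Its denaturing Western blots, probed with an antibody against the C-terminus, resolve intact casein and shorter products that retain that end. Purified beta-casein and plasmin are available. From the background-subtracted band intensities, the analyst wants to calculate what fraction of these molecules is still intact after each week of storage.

A band's intensity is I = rN, where N counts molecules and r is signal per molecule. Its share of the signal is therefore rN/Σ(rN), which generally matches N/ΣN only if every form has the same r. A shared epitope does not ensure this, and linear imaging only keeps each form's own r constant. If a sole fragment responded one tenth as well as its parent, a half-cleaved sample would appear about 9% cleaved.

One intensity cannot determine two unknowns, so we need a measurement without antibody. Coomassie intensity C roughly follows protein mass, giving relative moles n = C/M, where M is the sequence-calculated mass.

Accordingly, digest purified casein with plasmin, identify the products by mass spectrometry, and stain and blot equal loads within linear ranges. Each reference blot intensity W yields r = W/n. Substitution gives:

Percentage of tracked molecules = 100 × (I/r)/Σ(I/r).

Dye binding varies, so the result is approximate. Verify it with a fresh digest, alone and spiked into denatured milk. As r approaches zero, an empty position says nothing about N, and another antibody is needed.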